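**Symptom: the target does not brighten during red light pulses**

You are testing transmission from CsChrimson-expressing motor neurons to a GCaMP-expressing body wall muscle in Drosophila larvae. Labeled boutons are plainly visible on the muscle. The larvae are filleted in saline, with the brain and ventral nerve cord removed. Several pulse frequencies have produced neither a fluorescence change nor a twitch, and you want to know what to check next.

Check the stimulation and the preparation. Confirm retinal feeding, CsChrimson expression, light intensity at the sample and calcium in the saline. Then stimulate the cut nerve with a suction electrode. A response points to an optogenetic fault, while failure suggests tissue damage or defective transmission.

In an intact fly brain, similar silence would justify applying picrotoxin and CGP54626, because inhibitory circuits can mask a real input. This fillet has no central nervous system, and its muscles receive no fast inhibitory innervation, so those drugs have nothing to unmask. Routine troubleshooting is sufficient.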